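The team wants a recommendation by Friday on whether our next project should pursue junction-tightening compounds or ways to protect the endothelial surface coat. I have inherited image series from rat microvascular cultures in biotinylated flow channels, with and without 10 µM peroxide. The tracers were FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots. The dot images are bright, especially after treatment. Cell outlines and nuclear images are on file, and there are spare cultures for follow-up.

First I must assign each tracer a route, because the choice of project turns on it. I will overlay the deposits on outlines and nuclei. Border lines and three-cell corners mean junctional passage, while a diffuse field sparing nuclei suggests passage through cells. Resting protein deposits are faint, so I will end the follow-up runs with 10 nM platelet-activating factor to expose their leak sites.

Reading the dots as the biggest probe of the junctions would send us straight toward tightening compounds. Yet size orders only tracers that travel the same way. These dots appear to use cell bodies, and even untreated cultures can give them about four times avidin's apparent permeability, and over ten times the large protein's.

Then I need trustworthy rates:

1. I will use cell-free channels to establish that brightness tracks concentration linearly and that the coating is far from saturation.
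2. I will run each tracer at about 0.1 µM in 1% albumin, noting the luminal signal I₀.
3. I will collect the bound signal I from the same segment at two-minute intervals for twenty minutes, rinsing briefly each time.
4. Since binding accumulates, I will fit the slope and compute P = (dI/dt)(V/A)/I₀. Channel width a and height b give V/A = ab/[2(a+b)].
5. I will remove the cells to see whether the dots remain, because dots trapped in thin cytoplasm would also spare nuclei.
6. I will stain parallel cultures with lectin to assess the glycocalyx.

If peroxide raises protein permeability at cell borders, junctions are a reasonable target. If only the dots rise and lectin staining falls, I will favor protecting the surface coat, while noting that peroxide may do other things too. The expected dot behavior rests on one formulation in one cultured cell type, so my recommendation will depend on our own overlays and will not extend to intact vessels.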